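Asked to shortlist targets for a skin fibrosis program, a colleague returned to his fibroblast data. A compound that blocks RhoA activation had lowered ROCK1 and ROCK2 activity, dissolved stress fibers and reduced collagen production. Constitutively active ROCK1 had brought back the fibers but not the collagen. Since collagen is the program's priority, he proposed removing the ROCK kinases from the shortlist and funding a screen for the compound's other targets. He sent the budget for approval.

Hold the budget, because this decision could discard the right target. ROCK2 was never restored, and it may support collagen production while ROCK1 supports the fibers. Their recovery says nothing about that possibility. He should knock down each kinase alone, confirm that the other persists, and measure collagen and fibers side by side, adding a double knockdown if needed. He should also deplete their common activator, RhoA. If collagen follows RhoA and ROCK2, keep ROCK2 and attempt rescue with it. The screen becomes reasonable if verified inhibition of both kinases leaves collagen unchanged.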